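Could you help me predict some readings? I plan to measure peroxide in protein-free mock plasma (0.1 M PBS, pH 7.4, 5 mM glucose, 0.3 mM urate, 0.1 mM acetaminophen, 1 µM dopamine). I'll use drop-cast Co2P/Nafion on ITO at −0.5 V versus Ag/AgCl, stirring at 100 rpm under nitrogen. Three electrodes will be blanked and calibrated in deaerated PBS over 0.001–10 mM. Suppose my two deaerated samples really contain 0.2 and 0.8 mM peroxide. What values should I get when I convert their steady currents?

The steady current measures how quickly reducible material reaches and reacts at the Co2P film. Another constituent could distort it by being reduced at −0.5 V, by consuming peroxide, or by blocking the surface.

Urate, acetaminophen and dopamine are familiar interferents at peroxide sensors, but they interfere by being oxidised at positive potentials. At −0.5 V they are already in their reduced forms and should contribute essentially nothing. Glucose is likewise inactive here, since its oxidation on cobalt materials needs positive potentials and usually alkali. Even if all the dopamine became a reducible quinone, 1 µM would amount to only about 0.5% of the lower peroxide concentration. Oxygen can be reduced at this potential, but it has been removed from samples and standards alike. Mock plasma without peroxide should therefore read about the same as the PBS blank.

Signal loss is also unlikely. A 10% error in the lower sample would require removing 20 µM peroxide, and these constituents react with it only slowly without enzymes or dissolved metal catalysts. There is no catalase to destroy it or protein to foul the film, while the matched buffer and stirring keep pH and transport effectively the same as in calibration.

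The converted currents should give about 0.2 mM and 0.8 mM, using each electrode's own blank and calibration. Both lie well within the calibrated range, and their blank-subtracted currents should stand at about 1:4 where the response is linear. No matrix correction is expected to be necessary.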